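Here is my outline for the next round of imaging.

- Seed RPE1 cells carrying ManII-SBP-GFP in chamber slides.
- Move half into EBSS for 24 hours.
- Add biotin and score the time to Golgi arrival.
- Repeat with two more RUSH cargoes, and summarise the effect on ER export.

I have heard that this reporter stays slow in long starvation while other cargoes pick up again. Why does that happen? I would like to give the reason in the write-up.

You heard correctly, but the cause is unsettled. ManII-SBP-GFP is late at both 2 and 24 hours. SLF-released ss-DsRed and endogenous ERGIC-53 slow early and return to about fed rates by 24 hours. Long starvation might slow biotin-triggered release, which counts towards arrival time, or ManII export might really stay slow. The two reporters differ in cargo, retention and trigger at once, and the ERGIC-53 assay also has another readout, so you cannot blame any single difference.

Your last step is the one to change. The extra cargoes need the same biotin uptake and unhooking, so their agreement would leave a release effect open. Replace them with ss-DsRed, released with 50 µM SLF, and SNAP-tagged endogenous ERGIC-53, followed into new peripheral sites. Give each a fed control.

If RUSH alone lags, repeat it with much more biotin in both media. A closed gap means release was limiting. If the gap remains, move ManII into the SLF system and see whether the delay follows it. Write up a general export defect only if all three assays slow.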